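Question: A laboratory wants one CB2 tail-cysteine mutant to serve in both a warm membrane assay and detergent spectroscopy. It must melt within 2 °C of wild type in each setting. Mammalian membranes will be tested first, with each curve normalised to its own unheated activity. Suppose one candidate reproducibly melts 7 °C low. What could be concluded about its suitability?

Model answer: Poor expression might be suspected, but normalising each curve accounts for the amount of receptor. More interesting is that a candidate would be rejected in one environment without being tried in the other. Stability depends on surroundings, and CB2 rankings can flip: a mutant lacking palmitate looks sound until purified, whereas one weakened in membranes can be nearly normal in detergent.

Such a flip makes rejection a mistake only if good behaviour in detergent would be enough. Here the construct must pass in both settings. It might well recover on purification, but it would still miss the membrane requirement. The candidate is unsuitable, and the laboratory should drop it without purifying it.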